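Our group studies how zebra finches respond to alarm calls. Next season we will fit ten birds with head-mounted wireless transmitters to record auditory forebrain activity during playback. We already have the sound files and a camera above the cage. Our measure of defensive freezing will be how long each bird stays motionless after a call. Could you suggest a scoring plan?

Test whether stillness remains interpretable before fitting all ten. Head-mounted loads can make mice rest the device on nearby surfaces, which makes rest and freezing indistinguishable even by eye. Whether finches do likewise is uncertain, so film habituated birds from the side, with and without transmitters, for a full session without playback. Look for drooping or tilted heads, leaning on the cage, and added immobility. If these appear, cut the load and check again. If they continue, score freezing in other birds carrying nothing, and align the recordings to call onset.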